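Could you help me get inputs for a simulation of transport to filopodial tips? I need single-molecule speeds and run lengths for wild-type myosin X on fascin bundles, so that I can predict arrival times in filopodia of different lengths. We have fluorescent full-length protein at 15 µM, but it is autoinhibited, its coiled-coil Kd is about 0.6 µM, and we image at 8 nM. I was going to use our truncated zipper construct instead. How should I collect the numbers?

Measure your inputs on the full-length protein, diluting from 15 µM to 8 nM immediately before loading each prepared chamber. A badly placed zipper can halve bundle speed and distort every arrival time.

Although equilibrium predicts under 3% dimer, a fresh dilution starts near the stock's 87%. Kd cannot tell you how fast that decays, and an active minority suffices without cargo. Record at 5–10 frames per second in 1 mM ATP. The dimer lifetime is unmeasured, so follow run frequency in unbleached fields and compare an aged dilution to find your window.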